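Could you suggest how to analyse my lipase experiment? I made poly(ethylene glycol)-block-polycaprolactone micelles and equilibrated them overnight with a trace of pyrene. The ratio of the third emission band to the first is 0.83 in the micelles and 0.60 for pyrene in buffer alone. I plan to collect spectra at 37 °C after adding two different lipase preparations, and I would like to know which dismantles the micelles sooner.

Your pyrene is a free guest, and its starting ratio lies well above the buffer value, so it occupies a less polar core. Degradation can produce a rise and partial reversal when pyrenylmethyl groups are attached to poly(ester amide) chains and already read as water-like in intact particles. That does not describe your micelles. Use the ordinary interpretation: plot I_III/I_I against time and follow its fall towards 0.60 as the cores disappear. Include a lipase-free control, hold the temperature constant, and compare the times taken to cover half of that drop.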